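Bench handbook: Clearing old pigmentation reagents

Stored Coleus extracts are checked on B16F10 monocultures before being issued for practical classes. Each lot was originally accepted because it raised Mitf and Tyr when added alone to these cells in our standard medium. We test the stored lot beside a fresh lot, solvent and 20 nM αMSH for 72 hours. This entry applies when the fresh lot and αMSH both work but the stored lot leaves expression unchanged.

1. Read the lot's acceptance record, because it determines what a flat result means. An unfamiliar extract can appear inactive if it depends on keratinocyte signals absent from monoculture, and would deserve another test with an otherwise ineffective αMSH dose of about 0.2 nM. These lots are kept for their ability to work alone, and the fresh lot shows that the assay still detects it. The standard comparison is therefore sufficient.
2. Verify the dilution, solvent concentration and cell viability, since a handling error or toxicity can imitate lost potency.
3. Normalize Mitf and Tyr to the reference gene and calculate 2^(−ΔΔCt) against solvent for both lots. This puts them on the same scale. Do not base the decision on Tyrp1, which may stay flat in a valid run.
4. Fail the stored lot if replicates agree that it no longer induces either gene. Adding hormone would not change this decision, because the class needs a reagent that acts unaided.
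5. Issue the fresh lot and log the failed lot's storage history, so that avoidable losses can be traced.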